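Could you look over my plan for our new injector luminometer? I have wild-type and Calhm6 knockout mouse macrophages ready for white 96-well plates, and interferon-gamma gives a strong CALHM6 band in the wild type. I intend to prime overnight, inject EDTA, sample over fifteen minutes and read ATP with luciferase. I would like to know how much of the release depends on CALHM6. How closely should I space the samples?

Each reading reflects ATP that has left the cells and escaped breakdown. Removing calcium rapidly opens CALHM1, but gives no detectable release through CALHM6, probably because that protein stays inside the cell until recruited to the surface. Your band cannot show location, and closer sampling will not help. Plan a three-hour endpoint instead.

Seed about 50,000 resting cells per well in ordinary calcium-containing medium, without EDTA. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together. The inhibitor protects ATP as it slowly builds up, and control wells of each genotype should receive it alone. Leave the plate at 37°C with no washes or medium changes, then read supernatants against nanomolar standards in the same medium.

Subtract the knockout's stimulation-induced rise from the wild type's. Measure LDH to check for lysis, and confirm that spiked ATP survives the incubation.

You can skip priming, since CALHM6 appears within two hours of stimulation. If you keep it, still add both stimuli and pilot the timing, because that variation is untested.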